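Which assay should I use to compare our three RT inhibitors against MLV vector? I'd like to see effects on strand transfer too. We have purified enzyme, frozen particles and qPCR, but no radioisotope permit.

Use endogenous reverse transcription in your permeabilized particles, with qPCR for successive DNA products. It gives you potency and both strand transfers without isotopes.

Treat one batch with DNase to remove plasmid, then remove the enzyme. Start with 25 mM Tris pH 7.4, 75 mM NaCl, 3.3 mM magnesium chloride, 0.2 mM each dNTP, 6.7 mM neutralized ATP, 2 mM DTT and 40 µM IP6, titrating Triton X-100 around 0.02%. Without millimolar ribonucleotide, MLV cores can make very little long DNA. This may vary with the buffer, so run a pilot with and without ATP at 37°C for one to eight hours and choose a time when products are still rising. Then test eight threefold dilutions of each inhibitor in three independent runs, with matched solvent and no-dNTP controls.

Purify the DNA and quantify strong-stop, first-transfer, elongated minus-strand and second-transfer products. Fit an IC50 for each and divide each product by the preceding one. Longer products are inherently more sensitive to polymerase inhibition, so look for a disproportionate drop across a transfer step.

Purified enzyme with a PicoGreen RT assay needs neither ATP nor IP6 and is better for quick potency ranking, or if freezing has damaged the particles. To confirm a transfer effect, use a fluorescent primer with donor RNA and an acceptor template, and resolve the products on a denaturing gel.

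Check the compound classes first. Nucleoside analogues must be supplied as triphosphates, and their IC50s depend on dNTP concentration, while most HIV non-nucleoside inhibitors barely affect MLV.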